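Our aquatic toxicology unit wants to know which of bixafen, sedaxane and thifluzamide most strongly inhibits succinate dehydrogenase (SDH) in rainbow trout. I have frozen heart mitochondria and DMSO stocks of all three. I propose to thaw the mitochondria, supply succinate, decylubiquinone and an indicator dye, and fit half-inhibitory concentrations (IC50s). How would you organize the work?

Begin by finding out whether your recipe influences the answer. In freeze-thawed honeybee mitochondria and human HEK293 cells, supplying decylubiquinone changes how much bixafen inhibits. That is not established for trout, but a similar effect could distort your ranking.

1. Set up succinate:cytochrome c reductase, which runs on the membrane's own quinone. Try 20 mM phosphate at pH 7.5, 0.1 mM EDTA, 10 mM succinate, 0.5 mM cyanide, 3 µM rotenone and 50 µM oxidized cytochrome c. Read at 550 nm.
2. Near each IC50, run replicate fungicide and DMSO-only reactions with and without 80 µM decylubiquinone. Subtract blanks containing 10 mM malonate and compare percent inhibition.
3. Because the signal passes through complex III, repeat the titrations on 20 mM glycerol-3-phosphate with antimycin blanks. No inhibition there points to SDH. Otherwise, assay complex III at a stated decylubiquinol concentration, and flag its possible contribution if either control IC50 approaches the succinate value.

If quinone makes no difference in step 2, you can include it in that assay. If it does, rank all three without it.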